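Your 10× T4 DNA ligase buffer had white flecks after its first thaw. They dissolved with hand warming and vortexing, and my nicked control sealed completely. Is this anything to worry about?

No, the buffer is fine. White flecks after thawing are common and are usually DTT that has come out of solution in the cold. Warming and vortexing is the right treatment, and your fully sealed control shows that the buffer works.

Carry on using it, making sure it is clear before pipetting. Small aliquots at −20°C will spare the ATP and DTT repeated thawing.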